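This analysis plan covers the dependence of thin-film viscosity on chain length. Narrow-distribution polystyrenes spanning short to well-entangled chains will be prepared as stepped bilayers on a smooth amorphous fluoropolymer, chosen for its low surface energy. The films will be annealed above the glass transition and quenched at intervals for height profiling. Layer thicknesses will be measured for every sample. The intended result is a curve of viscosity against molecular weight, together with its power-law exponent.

**Expected bias.** Slip grows with chain length and then saturates, so ignoring it would distort the curve. For N monomers per chain (104 g/mol each), we will estimate the slip length b from

1/b = 1/{aN[1 + (N/Ne)²]} + n/(aNe).

The matched constants are monomer size a = 0.3 nm, entanglement length Ne = 517 and adsorption parameter n = 0.45. They predict about 30 nm at 10 kg/mol, but a plateau of 300–350 nm beyond roughly 100 kg/mol, scaled by aNe. No-slip viscosities would be too low by 1 + 3b/h₀, with h₀ the base thickness plus half the step. At 200 nm, that is about 1.4-fold for short chains and sixfold for long ones.

**Fitting.** Each sample will share its anneal with a twin on bare silicon. The twin, fitted with b = 0, will provide v (surface tension over viscosity). With v and thicknesses fixed, the coated sample will yield b through ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³].

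**Validation.** We will require collapse against x/t^(1/4) and agreement in b across thicknesses. The constants are supported only for 8–373 kg/mol and 120–160 °C.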